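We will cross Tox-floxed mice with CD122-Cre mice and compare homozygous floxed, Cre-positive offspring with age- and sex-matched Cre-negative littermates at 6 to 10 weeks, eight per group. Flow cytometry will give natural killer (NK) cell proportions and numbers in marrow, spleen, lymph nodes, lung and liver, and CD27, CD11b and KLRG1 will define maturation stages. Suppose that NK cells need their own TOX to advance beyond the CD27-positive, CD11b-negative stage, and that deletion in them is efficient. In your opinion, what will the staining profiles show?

I'll follow the cells from the marrow. CD122 comes on around NK commitment, before CD11b, so Tox should be deleted ahead of the transition that needs it. Cells normally pass from CD27-positive, CD11b-negative to double-positive, and then to CD27-negative, CD11b-positive, acquiring KLRG1 late. Blocked cells can linger, leave the marrow or die, so their proportion can rise without their number rising.

I wonder about deletion in other CD122-expressing cells, including some T cells and NKT cells, which could alter competition for IL-15. To change my prediction, that would have to bypass a requirement within the NK cells themselves, and extra cytokine is unlikely to replace a necessary transcription factor. It matters for proving an intrinsic effect, which mixed marrow chimeras could do, but hardly for the expected profile.

At the cytometer, ILC1s could fall into a CD3-negative, NK1.1-positive gate and resemble immature NK cells, especially in liver. That could distort the liver percentages, so I would gate on CD49b-positive, CD49a-negative cells, but it would not conceal the loss of mature cells across organs.

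I expect Cre-positive mice to show a marked shift into the CD27-positive, CD11b-negative quadrant, with fewer double-positive cells and far fewer CD27-negative, CD11b-positive and KLRG1-positive cells. Total NK proportions and numbers should fall most clearly in spleen and lung, where mature cells normally dominate, and also among conventional liver NK cells. Marrow and lymph nodes, already richer in immature cells, should change less, and absolute immature numbers may be roughly preserved.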